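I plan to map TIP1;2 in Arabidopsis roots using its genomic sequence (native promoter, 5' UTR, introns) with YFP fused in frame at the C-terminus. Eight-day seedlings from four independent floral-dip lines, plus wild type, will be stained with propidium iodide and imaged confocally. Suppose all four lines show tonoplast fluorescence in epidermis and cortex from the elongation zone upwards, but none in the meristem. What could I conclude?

The first thing I would consider is whether the tag could create this pattern. YFP can alter turnover and takes time to mature, so the apparent onset could lag slightly behind synthesis as cells leave the meristem. To erase substantial meristem expression, however, the fusion would have to be removed there selectively while surviving and reaching the tonoplast in the same cell files further up. Nothing suggests that, and maturation is much faster than a root cell cycle. The C-terminus also faces the cytosol, so vacuolar acidity should not quench YFP. Agreement among four lines makes insertion effects unlikely, although all share the same construct.

The stain deserves a thought because iodide can quench YFP and propidium can stress roots during long incubations. A typical 10 µg/mL stain supplies only about 30 µM iodide, whereas appreciable quenching needs millimolar levels. Propidium stays outside intact cells, and damaged cells reveal themselves by their stained nuclei. Brief staining should therefore neither create nor hide the pattern, and your stained wild type will show any bleed-through or autofluorescence.

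Finally, a lack of signal could be optical. Meristem cells have small vacuoles, but their tonoplasts are readily visible when labelled, and the outer layers are well within confocal reach. Signal loss with depth matters more for the mature stele, where I would not read much into darkness.

You could conclude that TIP1;2-YFP, expressed from its native promoter, is a tonoplast protein whose accumulation is developmentally regulated in eight-day roots. It appears in epidermis and cortex as cells begin elongating and is below detection in the meristem. That is a reasonable map of native TIP1;2 and is consistent with a role in vacuolar expansion, though localisation alone does not demonstrate that function.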